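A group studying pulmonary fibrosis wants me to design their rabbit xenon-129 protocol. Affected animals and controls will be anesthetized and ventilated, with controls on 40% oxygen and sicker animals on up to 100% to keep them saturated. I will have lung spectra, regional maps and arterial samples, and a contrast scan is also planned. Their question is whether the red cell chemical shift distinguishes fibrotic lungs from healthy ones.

What stands out to me is that the groups would differ in breathing gas as well as disease. Equal saturation doesn't settle that. Healthy ventilated pigs lose about 2 ppm of red cell shift between 40% and 100% oxygen while staying saturated. If rabbits do likewise, I could blame fibrosis for an oxygen response. The human blood curve, which rises with saturation, would even have me read the lower shift as poorer oxygenation.

The effect is known in healthy pigs, its cause is open, and I can't assume it for rabbits or scarred lungs. I need a check in both groups.

First, I'll put all spectroscopy ahead of the contrast injection, since a contribution from residual gadolinium hasn't been ruled out.

Second, animals that tolerate it will be scanned on 40%, 100% and 40% once more, at the same inflation, with arterial oxygen pressure measured before each scan. The 20-minute wait that works in pigs is my starting point for the first two. The last scan waits for pressure to return to baseline.

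Third, I'll average our rabbit spectra to obtain starting values and make sure the red cell peak is resolved. I'll try Lorentzian gas and red cell lines with a Voigt membrane line. Pig frequencies won't go into the fit.

Fourth, I'll record gas-referenced shifts and subtract membrane from red cell position, removing any shared reference drift. I'll compare like regions, because shifts can differ by lobe.

Then I'll read the separation. If it ignores a real rise in pressure, I'll inspect the maps before calling it flat. If it changes without coming back, I'll look at elapsed time and the state of the lungs. If it changes reversibly, I'll add intermediate oxygen levels in random order and build a rabbit calibration against pressure, without treating it as a regional oxygen map.

For the fibrosis comparison, I'll specify one inspired oxygen level that both groups tolerate and report arterial pressure of oxygen beside every shift.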